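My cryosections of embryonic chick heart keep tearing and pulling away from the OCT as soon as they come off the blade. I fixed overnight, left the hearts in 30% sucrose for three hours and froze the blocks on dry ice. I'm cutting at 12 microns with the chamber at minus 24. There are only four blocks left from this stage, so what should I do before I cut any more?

Try cutting warmer first, since minus 24 is cold for sucrose-treated embryonic tissue. The underlying problem is probably the embedding, though: three hours may not have equilibrated the hearts, and sucrose left around them stops OCT bonding.

1. Set the chamber to minus 18 to 20 and leave one block there for 30 minutes. Fit a fresh blade and adjust the anti-roll plate on a blank OCT block. If that tears too, fix the cryostat setup before risking tissue.
2. Cut a few sections slowly at 16 to 20 microns onto charged slides. If they hold, work back toward 12.
3. If a gap still opens around the heart, re-embed that one. Thaw it in cold 30% sucrose, rinse off the OCT and leave it in fresh sucrose overnight at 4 degrees, until it sinks. Give it an hour or two in equal parts sucrose and OCT, then 30 minutes in pure OCT so the chambers fill. Freeze in fresh OCT in isopentane chilled with dry ice.
4. Check a section under the microscope before touching the other three. Holes throughout the wall mean ice damage, which re-embedding won't reverse.

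If the tissue itself crumbles, adhesive tape transfer is your best chance of getting intact sections from the remaining blocks.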